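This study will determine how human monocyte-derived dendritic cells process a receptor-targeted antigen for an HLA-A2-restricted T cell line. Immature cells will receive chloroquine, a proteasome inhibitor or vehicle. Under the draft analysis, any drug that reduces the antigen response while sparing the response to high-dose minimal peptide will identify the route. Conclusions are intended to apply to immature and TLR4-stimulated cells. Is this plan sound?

The draft requires two amendments. First, surface HLA-A2 and viability will be measured for every drug at the assay's dose, duration and activation state. High-dose peptide verifies T cell recognition, but can remain normal when chloroquine lowers MHC-I. Evidence for this loss covers only HLA-A2 at 25 µM for three hours, and its contribution to reduced presentation is undetermined.

Second, the panel will be run with and without 100 ng/ml LPS added with antigen, and the states analyzed separately. LPS can confer proteasome dependence on DC-SIGN-targeted presentation, although that shift will not be presumed for this antigen.

Each measurement will be expressed relative to vehicle from the same donor and state. Inhibition with preserved HLA-A2, viability and peptide responses will be attributed to processing. Reduced HLA-A2 will prompt, as an initial follow-up, a subsaturating peptide control matched to the vehicle antigen response. If that control is preserved, processing will be favored subject to independent confirmation. If it is reduced, the result will be classified as drug-sensitive, with no route assigned from that drug.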